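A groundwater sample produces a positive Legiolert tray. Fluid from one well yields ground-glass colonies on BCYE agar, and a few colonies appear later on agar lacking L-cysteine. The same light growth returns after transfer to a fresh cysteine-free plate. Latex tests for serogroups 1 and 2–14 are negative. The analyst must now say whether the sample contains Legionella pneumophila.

Question 1: Do two failed confirmation tests establish a false positive?

They do not. Certain environmental L. pneumophila grow weakly without cysteine, even after transfer, and also escape both latex reagents. One strain can therefore defeat both checks.

Question 2: What should the analyst write down?

With typical colonies, the entry should read "presumptive L. pneumophila," because the pattern alone cannot prove identity.

Question 3: What decides the matter?

Either positive mip qPCR on well fluid or duplicate MALDI-MS with at least one L. pneumophila score above 2.00 confirms the species.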